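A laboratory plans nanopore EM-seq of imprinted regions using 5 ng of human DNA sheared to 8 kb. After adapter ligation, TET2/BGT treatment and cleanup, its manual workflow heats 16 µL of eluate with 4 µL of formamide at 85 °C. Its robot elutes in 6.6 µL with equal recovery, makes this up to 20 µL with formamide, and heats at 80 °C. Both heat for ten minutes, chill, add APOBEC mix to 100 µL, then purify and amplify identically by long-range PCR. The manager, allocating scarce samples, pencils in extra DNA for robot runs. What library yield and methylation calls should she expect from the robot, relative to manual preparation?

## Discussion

Recovery at elution is equal, so both workflows start denaturation with the same amount of DNA. The manual mixture contains 20 percent formamide, while the robot's contains 67 percent. Formamide lowers the melting temperature by roughly 0.6 °C per percentage point, so the robot gains nearly 30 °C of destabilization while giving up only 5 °C of heating. Its strands should separate at least as completely, including in GC-rich imprinting control regions. Since APOBEC needs single-stranded DNA, the cooler step is unlikely to create false methylation.

Heating also removes molecules from the usable pool. Depurination and strand breakage increase steeply with temperature, and one blocking lesion between the adapters can prevent an 8 kb strand from amplifying. Damage that hardly affects a short-read library can therefore matter here. Ten minutes at 80 °C should leave more full-length templates than ten minutes at 85 °C, which favours the robot in both yield and complexity.

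The formamide then enters the deamination reaction, at 13.4 percent for the robot against 4 percent manually. This is the main uncertainty, because partial inhibition of APOBEC would leave cytosines unconverted and inflate methylation calls. However, the solvent has been diluted fivefold, the usual long incubation provides some margin, and residual formamide discourages reannealing and hairpins that shield cytosines. Inhibition is possible, but the concentration alone does not establish it. The subsequent purification removes formamide before it can affect PCR.

On balance, she should expect robot yields at least as good as manual ones and probably higher, with essentially comparable methylation calls. Confidence in that direction is moderate, and the size of any gain is uncertain. Extra DNA is not justified, so the allocation should stay at 5 ng, with conversion confirmed on unmethylated lambda control DNA in a robot run before scarce samples are committed.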